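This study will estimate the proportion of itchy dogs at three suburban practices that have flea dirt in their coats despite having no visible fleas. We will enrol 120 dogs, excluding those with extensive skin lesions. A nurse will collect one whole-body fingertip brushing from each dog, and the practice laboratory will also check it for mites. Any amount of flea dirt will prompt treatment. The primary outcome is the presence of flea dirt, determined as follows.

Debris will be freed of hair and bloody crusts, then halved while dry. One half will receive three drops of water on white blotting paper, dry for ten minutes, and be tapped off to reveal any reddish halos. The other will be scanned completely in liquid paraffin at ×40. One halo or one characteristic dark red particle will define a positive dog. Microscopy alone would underestimate the proportion, possibly by nearly half, because sparse fragments escape notice in oil. Paper-only positives will be reported separately and prompt a check for bleeding skin.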